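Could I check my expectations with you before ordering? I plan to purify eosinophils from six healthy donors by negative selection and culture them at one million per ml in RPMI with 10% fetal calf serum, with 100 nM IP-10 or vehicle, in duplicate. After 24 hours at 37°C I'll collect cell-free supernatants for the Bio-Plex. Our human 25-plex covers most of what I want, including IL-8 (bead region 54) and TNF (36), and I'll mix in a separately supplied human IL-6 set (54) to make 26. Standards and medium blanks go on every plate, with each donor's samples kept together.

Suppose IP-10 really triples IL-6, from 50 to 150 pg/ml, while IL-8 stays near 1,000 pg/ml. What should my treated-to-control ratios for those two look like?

Biologically, you'd expect 3 for IL-6 and 1 for IL-8, but both of those bead sets are in region 54. The instrument identifies an analyte only by the bead's internal dye signature, so it will pool them and report one median fluorescence.

That median would come from a mixture of presumably bright IL-8 beads and dimmer IL-6 beads. If IL-8 beads predominate in a well, it will sit in their range and barely move with treatment. If IL-6 beads predominate, it may rise, and with similar numbers it could jump erratically between wells. The standards would be pooled in the same way, so calibration can't rescue it, and neither can blanks or donor pairing. TNF, in region 36, is unaffected.

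Order IL-6 in a compatible region that the 25-plex doesn't use, or measure it separately, and you should see about 3 and 1. As planned, you won't get two ratios at all, only one uninterpretable region 54 value that could hide the IL-6 rise completely.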